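Three days after a frog egg cell is injected with RNA encoding the channel polycystin-2, electrodes detect no extra current. Many channels would be working by then, so this one looks dead. Give it about a week and current appears, perhaps because the protein gathers only gradually at the cell surface.

Microbiologists face something similar with Bacillus subtilis. One energy-draining chemical, CCCP, switches on its stress response within minutes. Another, mycophenolic acid, needs hours, probably because it acts indirectly, and seems nearly inert if measured on CCCP's timetable. In each field, the quick cases have decided how long everyone waits, and the slow ones get written off.

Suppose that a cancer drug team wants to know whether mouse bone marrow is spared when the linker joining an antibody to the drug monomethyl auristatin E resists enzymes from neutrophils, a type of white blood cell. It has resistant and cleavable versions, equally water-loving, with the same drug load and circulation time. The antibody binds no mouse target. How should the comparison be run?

The handiest template is one injection followed by blood counts within a week. Like the three-day recording and the CCCP timetable, it was made for a fast effect, in this case an injury that appears to depend on how water-repelling the linker is. In rats, damage from cleavage seems to be the slow counterpart. If mice are similar, the template would make a protective linker look pointless. The rat evidence is sparse, so this is a suspicion to test, and because the damage seems to accumulate, the test needs further doses as well as patience.

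The team should find a dose that mice tolerate, taking the rat's 10 mg/kg only as a guide, and inject each version or vehicle weekly four times. It should count neutrophils and young red cells before the second and fourth injections, and again on day 29, then examine the marrow. Early agreement followed by greater depletion with the cleavable linker would support protection.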